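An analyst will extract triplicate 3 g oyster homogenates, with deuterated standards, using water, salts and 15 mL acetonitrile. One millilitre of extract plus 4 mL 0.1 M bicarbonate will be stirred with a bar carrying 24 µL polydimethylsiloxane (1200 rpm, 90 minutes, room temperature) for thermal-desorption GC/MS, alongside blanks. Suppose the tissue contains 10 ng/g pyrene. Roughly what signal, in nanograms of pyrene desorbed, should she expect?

Each 3 g portion contains 30 ng of pyrene. The salts separate out about 15 mL of acetonitrile containing nearly all of it, so the 1 mL aliquot carries about 2 ng.

After dilution, the ratio of liquid to coating is 5,000 µL to 24 µL, or about 210. Even in 20% acetonitrile, pyrene's partition coefficient into polydimethylsiloxane is roughly a few thousand, which puts around 90% in the coating at equilibrium.

Is 90 minutes long enough to get close? Uptake can take many hours from large or poorly mixed samples, but this is only 5 mL stirred at 1200 rpm. With about 1 cm² of coating and a thin boundary layer, the time constant is roughly 20–30 minutes. Ninety minutes therefore gives about 95% or more of the equilibrium uptake, too small a shortfall to alter the estimate. Thermal desorption then releases nearly everything collected.

She should expect a little under 2 ng of pyrene per bar, roughly 1.7 ng above the blank.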